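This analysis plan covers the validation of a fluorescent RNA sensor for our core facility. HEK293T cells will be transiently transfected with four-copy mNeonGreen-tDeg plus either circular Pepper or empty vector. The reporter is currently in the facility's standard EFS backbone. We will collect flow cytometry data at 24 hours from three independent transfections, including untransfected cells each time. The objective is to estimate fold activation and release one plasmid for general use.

Promoter selection will precede the final estimate. The reporter is dark only within an expression window: excess synthesis appears to overwhelm degradation, while insufficient synthesis limits signal. Testing EFS alone could therefore make a good sensor look poor.

We will add UbC and miniCMV versions and measure all three with and without Pepper, keeping aptamer expression comparable. Our planning expectations are a bright control and about twofold activation for EFS, and nearly dark controls with about tenfold for UbC and sixfold for miniCMV. Because the supporting evidence is sparse, our own measurements will decide.

For each replicate, activation will equal mean fluorescence with Pepper divided by mean fluorescence with empty vector. We will not subtract autofluorescence, which would raise the ratios, and will say so. A construct will qualify only if its control is close to untransfected cells and its activated signal is usable. The qualifying construct with the highest ratio will be released.

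Degradation will be checked against promoter-matched untagged reporters, expecting about 90% less fluorescence with tDeg and partial recovery with MG132. For any correctly built reporter with a glowing control, we will compare transcript levels across promoters by qRT-PCR.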